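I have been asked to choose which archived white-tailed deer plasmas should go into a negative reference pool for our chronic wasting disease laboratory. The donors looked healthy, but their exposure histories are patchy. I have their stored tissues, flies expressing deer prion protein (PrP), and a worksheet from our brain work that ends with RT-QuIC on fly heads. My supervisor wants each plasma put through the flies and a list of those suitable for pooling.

The pool depends on my recognising infected plasma, and this worksheet could pass every tube. Infected brain makes PrP flies seed and sicken. Infected blood can make them lose climbing ability and die early with no detectable seeding. I must judge by the living flies and never let negative heads overrule them.

First, I need PrP and non-PrP flies carrying the same driver. Both get every candidate, plus buffer, uninfected plasma and plasma from a confirmed infected deer, with anticoagulant and storage matched. Spiking with brain would only show that I can detect brain.

I will dilute plasma 1:100 in buffered saline, add 250 microlitres to food containing third-instar larvae, and move emerging adults to clean food at 25 °C.

For each condition, I will test three groups of 15 age-matched, mated females repeatedly as they age. At a fixed time after tapping down, I count flies in fixed top and bottom zones. The index is (N + top − bottom)/(2N), with N counting all flies. Regressing it on age gives one slope per vial. I will also log deaths three times weekly and compare survival with uninfected-plasma controls by log-rank test.

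A candidate is presumptively positive, and excluded, if PrP flies decline significantly faster than with uninfected plasma while non-PrP flies show no such difference. Earlier death adds support. No effect in either genotype means not detected. Failed controls, conflicting climbing and survival, or harm to both genotypes means a repeat.

There is no validated cutoff, so I must set the minimum slope difference and follow-up period beforehand using several known infected and uninfected donors, then check that rule on a separate blinded panel.

To corroborate positives, I will feed head homogenate from 40-day-old exposed flies to fresh PrP larvae. The defect should transfer from PrP flies only, which argues against leftover inoculum.

The evidence comes from one collaboration, field sensitivity is unknown, and the toxicity is not formally proved to be prions. I will test donor tissues independently, both to confirm positives and before pooling anything.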